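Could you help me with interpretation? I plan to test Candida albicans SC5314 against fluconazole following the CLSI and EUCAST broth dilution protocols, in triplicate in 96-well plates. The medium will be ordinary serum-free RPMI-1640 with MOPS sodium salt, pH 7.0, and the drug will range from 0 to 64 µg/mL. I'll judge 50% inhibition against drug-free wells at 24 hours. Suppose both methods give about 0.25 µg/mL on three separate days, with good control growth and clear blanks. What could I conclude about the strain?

An MIC reflects the strain provided that the drug stays available and the controls grow well enough to reveal inhibition. Fluconazole at 0.25 µg/mL is about 0.8 µM, or roughly 5 × 10^14 molecules per mL. Against roughly 10^3 cells per mL for CLSI and 10^5 for EUCAST, that is billions of molecules per starting cell. The drug is also soluble and stable over 24 hours, so depletion is negligible.

Trace metals deserve a look because RPMI contains no added iron or zinc, and iron starvation can increase azole sensitivity. However, ordinary RPMI is the medium in which the breakpoints were established, its trace impurities support growth, and no chelator is present here. Moving out of the susceptible category would take a true MIC of at least 4 µg/mL, sixteen times the reading. Ordinary medium variation is likely to contribute about one twofold dilution, and good control growth argues against severe starvation. Agreement between methods with roughly hundredfold different inocula also argues against a nutrient running out and setting the endpoint.

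Using MOPS sodium salt at the standard 0.165 M and adjusting with HCl adds roughly 0.1 M more salt than starting from the free acid. This is mild for C. albicans, which grows at several times that salinity, and is very unlikely to cause a sixteenfold shift.

The supported conclusion is that SC5314 is fluconazole-susceptible in vitro, with an MIC of about 0.25 µg/mL, give or take one dilution. This is a typical wild-type value, well below the susceptible breakpoint of 2 µg/mL in both systems, assuming each method's specified glucose, inoculum and quality control are used. The endpoint measures growth inhibition, so it does not establish killing or exclude slow trailing growth above the MIC, which would not alter the classification.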